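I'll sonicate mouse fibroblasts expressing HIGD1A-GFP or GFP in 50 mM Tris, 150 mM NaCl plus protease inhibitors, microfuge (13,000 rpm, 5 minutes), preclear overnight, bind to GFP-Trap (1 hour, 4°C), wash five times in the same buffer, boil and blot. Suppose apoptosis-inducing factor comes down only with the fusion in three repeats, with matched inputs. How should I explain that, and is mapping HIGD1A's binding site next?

Your blot will detect apoptosis-inducing factor (AIF) on anything the beads retain, including pieces of membrane. HIGD1A is embedded in the mitochondrial inner membrane, AIF is anchored in that same membrane, and your buffer contains no detergent. Sonication breaks the membrane into small vesicles, many of which stay in suspension after five minutes in a microfuge. GFP-Trap can then capture those vesicles through the fusion, and five detergent-free washes will leave them intact.

Consider what you would see if the two proteins never touched. The fusion would still bring down vesicles carrying AIF, while soluble GFP would bring down none, reproducibly and with matched inputs. This is likely to be a major contribution, since nearly all your correctly inserted bait will still be in membrane. Preclearing only removes material that sticks to the beads themselves.

I would therefore explain the result as recovery of AIF with HIGD1A-containing material, most simply shared membrane fragments, and hold off on mapping. Binding remains possible, but any deletion that disrupted targeting or membrane insertion would look like a lost binding site. First solubilise with, for example, 1% digitonin or dodecyl maltoside, clear at about 100,000 g and keep detergent in the washes. Compare an unrelated GFP-tagged inner-membrane protein at similar expression, and blot for an abundant bystander such as the adenine nucleotide translocase. If AIF stays specifically with HIGD1A while the bystander disappears, ideally also in a reciprocal endogenous pull-down, mapping becomes worthwhile, though the association could still be indirect.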